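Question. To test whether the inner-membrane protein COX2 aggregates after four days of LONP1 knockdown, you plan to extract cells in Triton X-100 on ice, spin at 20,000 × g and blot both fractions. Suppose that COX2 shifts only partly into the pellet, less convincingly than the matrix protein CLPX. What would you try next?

Model answer. Everything that sediments is being given one name. When several things feed a total, crediting it to one exaggerates that one. Acid output likewise overstates maximum glycolysis, since even sugar-free cells register some, probably through measurement error or another acid source.

Here the pellet may include poorly extracted membranes or loose assemblies, so even this modest shift could overstate aggregation. More replicates would only repeat the bias.

COX2 that pellets after mild extraction of LONP1-depleted cells can be largely released by sonication. I would split control and knockdown lysates, give half of each eight 5-second pulses on ice before spinning, and compare pellet/(pellet + supernatant). An excess that survives supports aggregation. If COX2 is released while CLPX stays pelleted, I would report it as detergent-insoluble but sonication-sensitive.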